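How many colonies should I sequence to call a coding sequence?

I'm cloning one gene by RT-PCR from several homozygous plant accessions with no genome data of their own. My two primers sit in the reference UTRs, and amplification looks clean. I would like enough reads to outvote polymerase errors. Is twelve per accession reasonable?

Taking the majority clone is standard, but your primer can choose the winner. Homozygous plants can have duplicated first exons with different 5′ UTRs, and their transcripts may amplify very unevenly, however many colonies you read.

Make it twelve per forward primer, using at least two that don't overlap, one near the start codon and one farther up the UTR. Run them separately with a common reverse primer on every accession. Resolve disagreements or recurring alternatives by sequencing the genomic locus, upstream region included. Nobody knows how common this problem is, so build the check in.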